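When is a control already treated? In bacterial iron-uptake assays, it can happen when the medium includes casamino acids. This digest can deliver iron through an unidentified ingredient, so cultures thrive unaided and a useful iron carrier appears to offer little.

It probably also happens when germ-free mosquito larvae receive a large bacterial inoculum. Metabolic mutants then support development as well as their parent, apparently because the cells contain nutrients made beforehand. Both experiments underrate a factor whose benefit arrives by another route.

**Worked case**

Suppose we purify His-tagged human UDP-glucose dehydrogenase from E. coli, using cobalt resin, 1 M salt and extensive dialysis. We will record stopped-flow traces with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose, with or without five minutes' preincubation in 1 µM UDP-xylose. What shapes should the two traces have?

One might expect an immediate start without inhibitor and a lag with it. However, the enzyme, like the inoculum, comes with cargo from its growth culture, and that cargo imitates the treatment, as the digest does. It is UDP-4-keto-xylose, which resists salt, dialysis and gel filtration. Both traces will lag, inviting the false conclusion that lagging is intrinsic. Apparent Km values will also be too high.

Using less enzyme, by analogy with a smaller inoculum, doesn't give a clean preparation. Instead, wash the loaded column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak subsides. After dialysis, verify that a boiled sample's supernatant is essentially nucleotide-free at 262 nm. Only the trace with UDP-xylose should now lag.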